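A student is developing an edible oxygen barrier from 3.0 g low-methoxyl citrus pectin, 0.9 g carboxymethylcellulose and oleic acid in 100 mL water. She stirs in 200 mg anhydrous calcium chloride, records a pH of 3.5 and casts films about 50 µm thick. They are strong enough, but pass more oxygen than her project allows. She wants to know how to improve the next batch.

Oxygen permeance reflects how readily gas passes through the polymer network left after drying, and calcium ties that network together at ionized carboxyl groups.

**Question 1. Why is adding more calcium chloride a poor first move?**

Pectin's ionized fraction is approximately 1/(1 + 10^(pKa − pH)). With both pKa and pH at 3.5, that is one half. More chloride keeps the mixture acidic and risks cracking the film.

**Question 2. What should she weigh out instead?**

Her dose is 200/111 = 1.80 mmol calcium. She should supply it as 1.80 × 186 = 335 mg anhydrous calcium propionate, or 1.80 × 176 = 317 mg calcium acetate monohydrate, dissolved and added slowly with vigorous stirring. These salts lift the pH to roughly 4.4–4.8, ionizing about nine tenths of the groups or more. Oxygen permeance should fall, probably through additional crosslinking.

**Question 3. How can she tell whether it worked?**

The evidence across labs is inconsistent, and the pH explanation is unproven. She should cast replicates alongside equimolar chloride controls and test them at her intended humidity. Multiplying each permeance by thickness stops a thicker film from passing as a better material.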